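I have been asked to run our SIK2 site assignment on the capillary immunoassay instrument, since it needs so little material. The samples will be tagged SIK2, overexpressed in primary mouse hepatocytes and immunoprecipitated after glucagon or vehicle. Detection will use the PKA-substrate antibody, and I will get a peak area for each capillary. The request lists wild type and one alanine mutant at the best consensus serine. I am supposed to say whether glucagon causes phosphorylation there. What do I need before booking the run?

I need more constructs. On overexpressed hepatocyte SIK2, this antibody detects several sites, and the glucagon-induced signal survives single alanine substitutions. It disappears when three or four sites are mutated together. A capillary separates by size just as a gel does, so all those sites will contribute to one peak. I should expect the requested mutant to respond to glucagon even if its serine really is a target, and I must not report that as a negative.

First, I will find the responsive sites by sending SIK2 from treated and untreated cells for mass spectrometry. The original serine stays on my list, and I will consider partial motif matches too.

Second, I will confirm the candidates on endogenous SIK2 with site-specific antibodies, each validated against its own alanine mutant. This is the step that answers the question about our particular serine. It needs the native protein because overexpression can mislead: glucagon increases Ser587 phosphorylation on overexpressed SIK2 but gives no consistent increase on endogenous SIK2.

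Third, I will make single mutants at the responsive sites and combine them into triple and quadruple mutants. I will keep expression as close to endogenous as detection allows, since excess protein may let minor sites hold up the peak.

Fourth, I will run wild type, singles and combinations together, each with vehicle and glucagon, and measure total SIK2 in every sample. For each construct, induction is the phospho-peak area divided by total SIK2 with glucagon, minus the same ratio with vehicle. I am looking for a combination that brings this difference to background.

I will order the extra constructs now and book the instrument for the whole panel. If the original serine responds on endogenous SIK2, I will report it as a glucagon-responsive site, even with a strong peak in its single mutant.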